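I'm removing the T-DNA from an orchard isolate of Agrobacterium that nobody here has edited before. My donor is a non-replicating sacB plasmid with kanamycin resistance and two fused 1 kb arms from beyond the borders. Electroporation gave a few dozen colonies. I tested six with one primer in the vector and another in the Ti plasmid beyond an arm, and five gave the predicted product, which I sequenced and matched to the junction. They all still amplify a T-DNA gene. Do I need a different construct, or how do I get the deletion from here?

Take those five colonies forward to sucrose selection with the construct you have. Their junctions show that the first crossover has happened. A single-crossover integrant should still contain the T-DNA, which leaves only at the second crossover.

Rebuilding makes sense when a strain yields no true integrants, sometimes disguised by native kanamycin resistance. Counterselection then has nothing to work on, and a replicating donor with separate insert and backbone colors is worth making. Your isolate integrates the plasmid readily, so that route would only add cloning, a marker excision step and an FRT scar.

Here is how to finish.

1. Purify several verified integrants on kanamycin and freeze stocks. Check that they grow poorly on sucrose, which shows that sacB is working.
2. Grow each overnight at 28°C in broth without antibiotics, so that cells which loop out the vector can accumulate.
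3. Plate dilutions on medium with 10% sucrose. Leave out kanamycin, since the cells you want have lost that marker.
4. Patch survivors onto plates with and without kanamycin, and keep the sensitive ones. Resistant survivors probably retain the vector with an inactive sacB.
5. Run PCR with primers outside both arms. The deletion should give a product a little over 2 kb, while the intact region is usually too long to amplify under the same conditions. Check for loss of your internal T-DNA product as well, with the parent as a control.
6. Restreak deletion candidates and sequence the genome, making sure that the rest of the Ti plasmid is intact.
7. Confirm that the mutant makes no galls while the parent does. Test delivery of a reporter separately, because absence of galls does not tell you whether the strain can still transfer DNA.

Expect some wild-type colonies at step 5, because recombination through the arm used for entry restores the original. In your case, testing more survivors is a sensible response, and the deletion you recover will be scarless.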